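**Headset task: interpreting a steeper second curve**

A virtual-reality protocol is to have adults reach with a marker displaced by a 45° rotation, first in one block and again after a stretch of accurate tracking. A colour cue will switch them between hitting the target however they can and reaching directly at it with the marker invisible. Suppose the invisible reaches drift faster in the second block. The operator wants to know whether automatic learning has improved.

**Diagnosis:** That curve does not establish implicit savings. When adults alternate between aiming and probing, probes can show a small early gain while the final aftereffect shrinks. The gain is supported only by weak effects identified in hindsight. One possible cause is an occasional failure to abandon the aim when the cue changes.

**Existing recordings:** Look late in washout for hand angles that remain above baseline or rebound after headset breaks. These indicate residual adaptation, which can mimic savings. Isolated probes near the rotation-trial angle suggest lapses, although finding none does not make the gain implicit.

**Fix:** Remove the cue switching. In both blocks, fix the marker's path 15° from the target and instruct users to disregard it and reach straight. Compare cycles 3–7 for early learning, counting one reach per target as a cycle. Close each block with ten marker-free cycles and compare the first of them. Accurate feedback during washout itself reduces subsequent adaptation, so assign a second group the same amount of accurate tracking before their first clamp, and judge relearning against that group.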